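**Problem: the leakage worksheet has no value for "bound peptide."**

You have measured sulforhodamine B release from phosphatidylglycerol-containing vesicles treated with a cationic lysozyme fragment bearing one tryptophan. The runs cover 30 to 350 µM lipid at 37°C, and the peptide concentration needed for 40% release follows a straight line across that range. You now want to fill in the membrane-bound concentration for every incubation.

**Cause.** Leakage data count escaped dye, which is only indirectly related to the amount of peptide on the membrane. An equi-activity fit converts your line into a partition coefficient, but straightness does not validate that conversion. The apparent coefficient can exceed a tryptophan-based one severalfold, even approaching an order of magnitude. In dilute suspensions, mostly free peptide could thus appear mostly bound.

**Remedy.** Obtain the unbound concentration from the fragment's own emission, then subtract it from the total.

1. Prepare a grid of peptide and lipid concentrations covering the undiluted incubations, using vesicles without sulforhodamine. Reproduce the buffer, temperature and duration, remembering that equilibration may take an hour.
2. Record each stirred sample's entire emission spectrum under 280 nm excitation, and subtract its vesicle-only counterpart.
3. Fit a buffer-only peptide solution of known concentration with one log-normal component. Expect a maximum close to 355 nm.
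4. Fit the grid spectra with two log-normal components. The free component inherits its position and width from step 3, so only its amplitude changes. Leave the bound component's amplitude, position and width adjustable.
5. Multiply the known concentration by the free component's amplitude relative to step 3. This gives free peptide, F.
6. Enter P − F in the worksheet, where P is total peptide. Dividing by lipid concentration L gives loading, x. If needed, the partition coefficient is K = 55.3x/F, with F in mol/L.
7. Fill unmeasured rows by interpolation. A global K can hide peaks and dips along either concentration axis.

**Verification.** The bound component should move toward the blue, typically to 330–335 nm on burial. Without a shift, this method cannot work. Loading must be between zero and P/L, and dynamic light scattering should exclude aggregation at your working concentrations.

**Caution.** The disagreement is thinly documented and its mechanism is unsettled. Compare both coefficients for your fragment instead of dividing the leakage value by an assumed factor.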